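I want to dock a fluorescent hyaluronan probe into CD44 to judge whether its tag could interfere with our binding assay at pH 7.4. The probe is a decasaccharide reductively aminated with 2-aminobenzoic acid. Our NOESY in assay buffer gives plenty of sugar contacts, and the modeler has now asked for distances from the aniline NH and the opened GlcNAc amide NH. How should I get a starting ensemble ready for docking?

Secure those distances first, or the force field will largely decide where your tag sits. At pH 7.4 the aniline NH probably exchanges too fast, while the amide tolerates more alkali than generic rates imply. Run 1D spectra at your NOESY temperature from pH 6 to about 10, with small increments past 8.5. Repeat the NOESY where the weaker NH is best. Expect roughly 9.4, but trust your titration, since that number comes from one shorter conjugate. Compare proton and carbon shifts there with those at pH 6 and 7.4. Dock the ensemble if they agree, since otherwise it may describe only the alkaline probe.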